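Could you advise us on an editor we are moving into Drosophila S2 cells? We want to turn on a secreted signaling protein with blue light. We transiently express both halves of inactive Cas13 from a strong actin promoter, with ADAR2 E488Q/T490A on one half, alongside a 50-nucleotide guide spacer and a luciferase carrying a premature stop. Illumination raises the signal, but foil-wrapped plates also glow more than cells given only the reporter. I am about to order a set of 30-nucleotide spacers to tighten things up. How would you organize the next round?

Hold the order until you have tested the deaminase without a guide. Your foil keeps the editor from being recruited efficiently, but it does nothing to the catalytic domain. An abundant hyperactive ADAR2 domain can restore a stop-codon reporter by itself, and the targeting guide tends to add only a small increment. New spacers could therefore leave most of the glow. That pattern comes from limited reporter work, so check that it holds in fly cells.

Put a control luciferase on the reporter plasmid for normalization, and keep deaminase expression equal across the wells that receive it. Prepare these five conditions:

- R contains only the reporter.
- A adds the deaminase-bearing half.
- G adds the targeting guide to A.
- D contains everything and stays dark.
- L contains everything and is illuminated.

Editing without a guide is roughly A−R, the guide adds roughly G−A, and reassembly in darkness adds roughly D−G. Interactions between components keep these from being exact. Include a version of G with a non-targeting guide, and a version of A with the deaminase fused to an unrelated protein. If that fusion also glows, the leak does not need Cas13.

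Now calculate (A−R)/(D−R). If it accounts for most of the background, put your effort into comparing wild-type ADAR2, E488Q and E488Q/T490A. Your present variant tends to be bright in both light and darkness. Keep whichever gives the highest L/D while making enough protein for your purpose. You can also test whether a weaker promoter helps. Work on the guide for leak only if G−A is substantial, and on the split site or dimerizer if D−G is.

With the enzyme settled, scan spacer length and mismatch position under both lighting conditions. Keep your long spacer in the set, since shortening it may cost induced editing. Finally, sequence RT-PCR products and calculate editing as the guanosine peak over the sum of the adenosine and guanosine peaks. Plan your signaling experiments around L/D, because L/R makes the switch look better than it is.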